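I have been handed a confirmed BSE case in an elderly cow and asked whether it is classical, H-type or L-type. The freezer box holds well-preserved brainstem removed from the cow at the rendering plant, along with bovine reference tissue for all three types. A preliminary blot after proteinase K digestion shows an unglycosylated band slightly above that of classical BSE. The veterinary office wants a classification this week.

Most people would first run the sample beside the three references and compare the bands. Is there any reason for me to do more?

I know that band size can mislead after transmission to rodents. The recipient shapes the PrPSc it accumulates, so goat BSE can give a scrapie-like 21K band in some voles or ovine PrP mice. If I were separating BSE from scrapie in such animals, I would need individual blots and relative transmission efficiencies, looking for a lower value in VRQ mice than in both ARQ and bovine PrP mice.

But this brainstem came straight from the cow, and my references are bovine too. No recipient has had a chance to alter the pattern, so the routine comparison applies.

I will digest sample and references together, run them on one gel, and probe with core and N-terminal antibodies. A higher band with retained N-terminal binding indicates H-type. A slightly lower band with a reduced diglycosylated share indicates L-type. I expect H-type and will report it if the antibodies agree.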